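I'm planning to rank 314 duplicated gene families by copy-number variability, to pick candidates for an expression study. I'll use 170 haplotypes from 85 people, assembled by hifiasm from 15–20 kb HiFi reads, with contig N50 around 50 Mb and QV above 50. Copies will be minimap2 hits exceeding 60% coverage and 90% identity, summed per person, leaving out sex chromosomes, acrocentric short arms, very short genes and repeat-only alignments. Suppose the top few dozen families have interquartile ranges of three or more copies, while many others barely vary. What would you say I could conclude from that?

Your comparison is between people processed alike, so a constant miscount cancels from the interquartile range. Assembly errors needn't be constant, since longer, near-identical arrays collapse more readily. But to create a spread of three copies, errors would have to affect a substantial fraction of your people by several copies each. With HiFi assemblies this contiguous, that is unlikely across dozens of families. QV alone doesn't establish copy number, and a few long tandem arrays may be wrong, but collapse would more often compress their variation. Summing haplotypes also cancels copies assigned to the wrong one.

Families also differ in size and in similarity to the query. Large families have more scope for absolute variation, and your thresholds admit pseudogenes and partial copies. That could reorder neighbours and affect expression, but it wouldn't generally invent the variation.

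You can conclude that the top families have real, common copy-number variation in this panel and are sound expression candidates. The others are comparatively stable, although interquartile ranges miss rare variants. Take the leaders forward, checking finalists for intact copies and, for long arrays, agreement with read depth. Whether extra copies raise expression is what your next study will establish.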